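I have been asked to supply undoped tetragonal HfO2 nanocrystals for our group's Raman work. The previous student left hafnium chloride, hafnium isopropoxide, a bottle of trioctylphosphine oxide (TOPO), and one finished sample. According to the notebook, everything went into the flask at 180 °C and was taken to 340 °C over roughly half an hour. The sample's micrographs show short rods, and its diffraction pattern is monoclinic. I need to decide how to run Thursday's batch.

Most people would first repeat that run with a lower final temperature, hoping for smaller crystals. But the trouble probably starts before the final temperature is reached. Nuclei seem to form between 200 and 340 °C, where they grow along one axis into monoclinic rods. I need the precursors to skip that interval, so the TOPO must be fully hot before they meet it. The resulting small, rounded crystals are thought to stay tetragonal because of their surface energy.

My plan is as follows.

1. In the glovebox, I will blend 0.64 g of HfCl4 with 0.95 g of the isopropoxide's isopropanol adduct, which is 2 mmol of each. I will seal the dry blend in a glass transfer vessel that fits my flask.
2. I will heat 10 g of degassed TOPO by itself to 340 °C under argon in a 100 mL three-neck flask. If we later want slightly smaller dots, I can use 390 °C and keep the phase.
3. With the shield up and the flask vented into the hood, I will tip in all the powder at once, stirring hard against an argon counterflow. Flammable, corrosive vapors may come off quickly.
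4. I will hold for two hours, cool to about 80 °C, and wash with acetone. That time is borrowed from the ramped recipe, so I will take aliquots to refine it.
5. I will collect an X-ray pattern and size a few hundred particles by TEM at low dose, since intense imaging can turn the dots monoclinic.

I expect dots around 4 nm long with an aspect ratio near 1.3. A ratio of 2 or more would send me back to check the temperature during addition. I should also tell the group that diffraction struggles to separate tetragonal from cubic at this size.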